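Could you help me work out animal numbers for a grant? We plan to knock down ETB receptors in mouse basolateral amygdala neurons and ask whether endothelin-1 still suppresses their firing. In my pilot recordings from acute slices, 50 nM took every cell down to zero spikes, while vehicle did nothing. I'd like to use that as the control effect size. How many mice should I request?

Redo the pilot before calculating. Endothelin-1 constricts slice vessels from around 1 nM, upsetting recordings and wiping out spikes, which vehicle cannot reveal. Your zeros might persist even after perfect neuronal knockdown.

Use about 200 pM, and check that a nearby vessel keeps its width and cells hold for over 30 minutes, as that ceiling is only loosely established. Expect firing to drop only partway. Base your power calculation on that smaller effect and its variation between mice, which will probably mean requesting more animals.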